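Dear colleague,

Anyone casting microchannels would expect a faithful copy of the mold to make a good device. Yet in one water-softening polymer composite, beautifully formed channels lose much of their depth during soaking and heat sealing. Measurements taken beforehand are accurate, but promise too much flow. Whenever work remains to be done on a structure, its present shape is an uncertain guide to its eventual performance.

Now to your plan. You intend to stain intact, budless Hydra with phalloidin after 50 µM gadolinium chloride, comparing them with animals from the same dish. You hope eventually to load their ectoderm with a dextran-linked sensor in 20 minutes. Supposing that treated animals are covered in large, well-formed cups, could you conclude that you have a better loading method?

Those cups would be your freshly cast channels. They would still have to close and hold the sensor, and a cup that never does so may photograph very well. You would risk overrating the method and preparing too few animals. The engineers can protect their channels by heat-pressing on the mold, but we have no corresponding repair, and don't even know whether closure is what fails.

What we do know is that this dose markedly increases cups in intact Hydra, while dextran-filled macropinosomes show no detectable increase after 20 minutes. So claim cup enrichment only, and prepare as many treated animals as untreated loading would require. Before spending the sensor, pulse both groups in parallel with 5 µg/ml pHrodo dextran, wash, relax in 2% urethane and image at once. Use three independent preparations of about ten animals per condition, analysing animals within preparations. Keep the full animal budget unless the filled vesicles increase.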